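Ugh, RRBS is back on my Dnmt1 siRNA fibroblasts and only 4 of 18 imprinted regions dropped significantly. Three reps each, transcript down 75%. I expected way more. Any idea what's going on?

My best bet is too little passive demethylation. A 75% transcript drop can leave enough DNMT1 to maintain most imprints, and methylation is only lost as cells divide. Compare global CpG methylation and the effect size at all 18 regions to separate these possibilities.

1. If global methylation barely moved, the knockdown was too weak or brief. Check protein by western, keep cells subconfluent, and retransfect every three days for 7 to 10 days, aiming for at least four doublings. Count cells, since DNMT1 loss can arrest fibroblasts.

2. If most regions drifted down but missed significance, you are short of power. Losing a fifth of the methylation only takes an imprint from 50% to 40%, which three replicates can easily miss. Sum counts across each region per replicate and test with a beta-binomial model. Where few CpGs are scored, check gaps between that locus's intervals and 1 to 2 kb either side, since catalogued boundaries occasionally miss the covered part of an imprint. Merge or extend only where adjoining CpGs sit near 50% in controls and show imprinting in independent knockout or allele-specific data. Use deep bisulfite amplicons where coverage is still thin.

3. If global methylation fell clearly but well-covered imprints held, the resistance is probably real, as imprints can be maintained at reduced DNMT1 levels.

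For a stronger perturbation, try the DNMT1-selective inhibitor GSK-3484862, titrating around 0.5 to 5 µM for four to six days, or Cre deletion if you can get floxed cells. Collect a time course, so you can distinguish slow loci from resistant ones.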